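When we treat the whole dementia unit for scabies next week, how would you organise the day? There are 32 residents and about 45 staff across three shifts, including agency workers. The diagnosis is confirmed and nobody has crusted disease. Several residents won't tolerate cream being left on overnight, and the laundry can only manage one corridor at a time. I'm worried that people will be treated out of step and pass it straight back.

Treat everyone within one 24-hour window, and don't let laundry set the pace.

1. Beforehand, list every resident, worker and close visitor, and arrange prescriptions. Ask about oral ivermectin, 200 micrograms/kg, for residents who won't tolerate cream, or apply it in the morning under supervision.
2. On the day, have paired staff in gloves and aprons apply 5% permethrin, including scalp, face and under nails, avoiding eyes. Leave it for 8 to 12 hours, reapplying after handwashing.
3. Treat all shifts that day, with agency workers confirming treatment before returning.
4. Change clothes and bedding at wash-off, or the morning after ivermectin. Wash at 50°C or above, sealing the backlog in bags for at least four days. Borrow spare linen.
5. Repeat everything after seven days.

Itch can persist for four weeks, but new burrows need reassessment.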